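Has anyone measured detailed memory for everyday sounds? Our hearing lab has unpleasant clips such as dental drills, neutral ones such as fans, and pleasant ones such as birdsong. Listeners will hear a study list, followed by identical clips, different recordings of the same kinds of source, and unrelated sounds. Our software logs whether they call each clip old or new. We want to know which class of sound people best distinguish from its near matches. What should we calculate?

You need to log a third answer, "similar," before any calculation will settle this. Imagine a listener calling your second fan recording new. Perhaps he remembers that the first had a lower hum, or perhaps he remembers no fan. Two buttons record these as the same success, so an easily forgotten class can appear well discriminated. With pictures, scoring "similar" instead of "new" can reverse the order of the categories.

Set it up this way.

1. Read out fixed instructions: "old" is the very same recording, "similar" resembles one heard earlier, and "new" is completely new.
2. Put unrelated sounds in all three classes, since listeners may say "similar" more readily to some classes.
3. For every listener and class, work out P(similar | near match) − P(similar | unrelated). Test this main outcome with a repeated-measures ANOVA.
4. Work out P(old | identical) − P(old | unrelated) to describe plain recognition.
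5. Also give P(new | near match) − P(new | identical) for readers used to two buttons. It will probably look small, and it should not be taken as successful discrimination.
6. Cross-tabulate clip type and answer for each class. Near matches drifting toward "old" suggest confusion, and those drifting toward "new" suggest that the first recording was not recalled. Identical clips often called "similar" suggest that the button is absorbing doubt.
7. Ask a separate panel to rate every clip, unrelated ones too, for pleasantness and arousal. Within each class, compare the more and less arousing halves at matched pleasantness. Drills may differ from fans simply by being more arousing.

The logic should carry over to sound, but the evidence concerns young adults tested at once on scenes, so use a pilot and step 6 to check it. If your listeners need a simpler task, as older adults may, two buttons are reasonable, provided you do not equate rejection with hearing a difference.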